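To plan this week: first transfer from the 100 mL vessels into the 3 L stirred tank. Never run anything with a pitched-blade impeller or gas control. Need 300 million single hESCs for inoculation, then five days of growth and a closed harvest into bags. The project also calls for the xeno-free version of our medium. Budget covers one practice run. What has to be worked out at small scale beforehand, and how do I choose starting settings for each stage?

I'll settle the medium, seed supply and harvest at 100 mL, saving the practice run for a full rehearsal. First I'll adapt the cells to xeno-free medium for two or three passages alongside the current version. I'll compare harvest recovery as well as growth, since a medium change may leave cells vulnerable to shear. Viability misses lysed cells, so I'll divide each stirred harvest's yield by the total predicted from a pre-harvest sample digested without stirring. If recovery falls short, I'll test slower stirring or 0.1% poloxamer 188 during culture. I'll switch media once recovery, growth and morphology hold through three vessel-to-vessel passages. Assuming 1 million cells/mL, four or five vessels cover inoculation.

Meanwhile, I'll use water to check probe coverage, mixing and bag transfers, then do a sterile medium hold. Starting speed should match the small vessels' power per volume, using the manufacturers' power numbers, provided it keeps aggregates suspended.

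I'll inoculate 1.2 L at 250,000 cells/mL with 10 µM Y-27632, if that covers the impeller and probes. Settings will be 37°C, pH 7.2 and 40% dissolved oxygen by headspace gassing, sparging only if necessary. From day 2, I'll exchange 50 to 80% daily after brief settling. Aggregates should stay below about 300 µm, with 10% speed increases if they fuse.

For harvest, I'll take the same reference sample, settle, wash, stir gently in about 300 mL of warm TrypLE for 10 to 15 minutes, sampling as I go, then dilute and drain into welded bags. If that volume won't mix in the tank, or stirred recovery is poor, I'll dissociate in a rocking bag. A parallel 100 mL control will expose tank-specific problems.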